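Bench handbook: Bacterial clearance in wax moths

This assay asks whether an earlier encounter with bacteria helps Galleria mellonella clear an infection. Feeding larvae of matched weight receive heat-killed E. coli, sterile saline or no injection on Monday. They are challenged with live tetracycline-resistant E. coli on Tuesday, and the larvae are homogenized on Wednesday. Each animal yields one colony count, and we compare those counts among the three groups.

1. Check the life stage at each injection. A killed inoculum becomes a concern when larvae are treated and adults are challenged, because the stimulus apparently has to last through metamorphosis. That design calls for live bacteria, with undegradable beads for comparison. Here, larvae receive both injections one day apart, so use the heat-killed preparation as planned.
2. Heat the washed cells at 95°C for 10 minutes and plate a sample. An absence of growth confirms that the first injection will not start an infection.
3. Give the saline group the same volume, since wounding can itself stimulate defenses. The uninjected larvae supply the baseline.
4. Challenge every group from one suspension and plate it, because optical density only approximates the dose.
5. After 24 hours, homogenize each larva separately and plate dilutions on tetracycline agar, which selects for the challenge strain.
6. Compare loads across at least three independent batches, since batches vary. Lower counts after killed bacteria than after saline indicate improved short-term clearance in larvae.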